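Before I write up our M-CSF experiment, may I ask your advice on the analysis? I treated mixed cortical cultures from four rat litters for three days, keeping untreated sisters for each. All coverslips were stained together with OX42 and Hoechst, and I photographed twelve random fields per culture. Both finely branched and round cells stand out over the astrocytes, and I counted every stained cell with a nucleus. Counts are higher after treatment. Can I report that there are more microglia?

Your counts are suitable for that comparison. An apparent increase can be misleading when mixed cultures are counted with isolectin IB4, because ramified cells may fade into the astrocyte background and become countable only after they round up. You used OX42, which recognizes CD11b on both forms, and you included both. A change of shape would therefore not move cells into your count, and you have no need to restain.

Analyze the data in the usual way. First, divide each culture's summed count by the area photographed. Next, average any replicate cultures to give one treated and one untreated density per litter. Calculate the treated-to-untreated ratio for each litter, take the mean and 95% confidence interval of the log ratios, and convert those back to a fold change. Your sample size is four, since fields from one preparation are not independent replicates.

Show all four pairs in the figure. If the interval lies above one, report that M-CSF increased microglial density. Either greater division or better survival could have produced that increase.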